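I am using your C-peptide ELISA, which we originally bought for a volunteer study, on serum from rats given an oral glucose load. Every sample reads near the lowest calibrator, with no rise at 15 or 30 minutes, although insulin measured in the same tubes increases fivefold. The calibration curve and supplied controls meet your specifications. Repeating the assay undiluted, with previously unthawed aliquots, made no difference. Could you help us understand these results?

The most likely explanation is that the kit, bought for human samples, does not recognize rat C-peptide. C-peptide differs considerably between species, whereas insulin is well conserved. The calibrators and controls are human material, so they pass regardless, and your fivefold insulin rise shows that the rats responded. Please check the species and cross-reactivity sections of the insert to confirm.

For your next run:

- Use a rat C-peptide ELISA, ideally one that detects both rat C-peptides 1 and 2. Changing dilutions or incubation times will not rescue the human assay.
- Test a few paired baseline and peak samples first, alongside a rat control. You should see a clear rise, although it may be smaller than the insulin rise because C-peptide clears more slowly.
- Run one peak sample at two or three dilutions to find the working range.
- Keep the remaining serum at −80°C and use unthawed aliquots where possible. You probably won't need to repeat the animal experiment.

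If the rat kit reads its control correctly but your samples remain low, investigate degradation by comparing them with freshly collected, promptly frozen serum. Please treat the current results as invalid rather than as low concentrations. Your existing kit remains suitable for the volunteer samples.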